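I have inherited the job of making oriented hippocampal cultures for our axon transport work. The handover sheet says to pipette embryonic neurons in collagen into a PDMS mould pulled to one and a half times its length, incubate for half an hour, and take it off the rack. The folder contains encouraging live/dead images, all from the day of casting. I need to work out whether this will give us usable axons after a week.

My concern is that the mould recoils after the collagen has solidified. That can kill most neurons within three days, however round and healthy they initially look, so these images cannot reassure me.

I need to change the timing before worrying about the amount of stretch. I will unrack at about five minutes at room temperature, when the first fibrils can still swing into line, and incubate afterwards. Since nobody knows the latest safe moment, I will verify survival on day 3 beside a gel that was never stretched.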